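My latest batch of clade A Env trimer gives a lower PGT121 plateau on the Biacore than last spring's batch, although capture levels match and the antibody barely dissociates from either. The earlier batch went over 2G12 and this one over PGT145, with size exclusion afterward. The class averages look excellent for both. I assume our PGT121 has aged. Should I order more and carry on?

Run both batches against the same antibody aliquot first. If the gap persists, suspect the purification. PGT145 binds the apex, but the trimers it favors carry their own glycan patterns throughout. That can reduce V3-glycan and CD4-site binding without changing class averages. Slow dissociation describes only the sites that did bind.

Your batches also differ in harvest, so the essential experiment is to pass portions of one supernatant over 2G12, PGT145 and, as another candidate, PGT151. Note the yields and use the same sizing procedure throughout.

At matched capture, titrate Fabs against all major epitope clusters, including PGT121 and VRC01, without using any as an internal standard. Obtain occupancy by dividing maximum Fab response by captured trimer response and multiplying by the trimer-to-Fab mass ratio.

Lower occupancy in the PGT145 portion would implicate the column. This pattern is not established across genotypes, and the glycan link is correlative, so compare it with site-resolved glycan mass spectrometry. If PGT121 binding is your priority, use whichever column retains it best.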